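Estimating how many mosquitoes will become infectious with malaria often starts with counting parasite cysts in their guts. At high temperatures, however, many established infections never reach the salivary glands, so the count greatly overstates infectiousness.

Engineers likewise overestimate flow when they measure freshly cast channels in a water-softening film, because the channels flatten during wet heat sealing. Each measurement certifies only an unfinished process.

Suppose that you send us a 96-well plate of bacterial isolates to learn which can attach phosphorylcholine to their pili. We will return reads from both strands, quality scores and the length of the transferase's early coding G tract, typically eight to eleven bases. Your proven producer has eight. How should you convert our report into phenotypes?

Our report also stops short of the outcome, so it can credit isolates that fail afterwards. An open frame corresponds to the cyst or unsealed channel, and decorated pili to the finished result. Here, though, the hurdle is a changed protein, so testing goes allele by allele.

Please do not default to ON for every in-frame tract. Eleven bases encode one more glycine than eight, an unexplained but disabling change in one transferase. Keep separate columns for frame and function. Predict ON for matches to your producer's gene, OFF for nine and ten, and unresolved for eleven. Then assay several eleven-base isolates with active and frameshifted controls, and send us those same cultures to recheck their lengths.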